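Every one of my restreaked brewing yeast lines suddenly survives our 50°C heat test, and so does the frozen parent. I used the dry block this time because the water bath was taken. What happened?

Most likely the cells never got the full heat dose in the dry block. The frozen parent hasn't been through your restreaking, so its survival points to the assay, and your lines are very probably unchanged. Water heats the whole submerged tube quickly, while a block heats well only where the tube touches metal. Yeast killing is so steep around 50°C that a couple of degrees or a few lost minutes can change the result.

These are the causes I'd consider, likeliest first:

- The samples warmed slowly or stayed too cool because the tubes fitted loosely or the liquid sat above the metal. Use snug tubes holding about 100 µL, put a little water in the block holes if the design allows it, and cover the block.
- The block was below its displayed temperature. Preheat it for 20 to 30 minutes and check it against the bath with the same thermometer, since the bath could also be running hot.
- The cultures were older or denser than usual, perhaps from waiting for the equipment. Stationary phase yeast is much more heat tolerant, and even half an hour near 37°C induces protection. Match your usual culture age and density.

The quickest check is to put a thin probe in a dummy tube containing your normal volume and record its temperature through a full exposure in each device. If the block lags or levels off low, you have your explanation.

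Then split one parent culture and two or three lines between bath and block, with an unheated portion of each. Cool them all on ice immediately afterward, spot tenfold dilutions on YPD and count after two or three days. Dilutions show partial killing that a dense patch hides. If the parent now survives the bath too, check the culture conditions and run a time course to reset the exposure.

Set this run's results aside, and use the bath for anything you need to compare with earlier data.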